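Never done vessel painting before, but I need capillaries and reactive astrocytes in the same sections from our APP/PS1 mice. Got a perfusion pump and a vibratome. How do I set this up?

I'd paint with fixable tomato lectin and then immunostain for GFAP. Classic DiI painting is bright and cheap, but Triton extracts the dye, making it awkward to combine with antibodies.

- Inject 100 µL of 1 mg/mL DyLight 649 tomato lectin into the tail vein, or retro-orbitally under anesthesia, and allow five minutes of circulation. Far-red avoids much of the autofluorescence in aged brain.
- Under deep anesthesia, perfuse about 20 mL of PBS, then 40 mL of 4% paraformaldehyde, at 5 to 8 mL/min, keeping bubbles out of the line.
- Postfix overnight at 4°C and cut 50 µm vibratome sections, protected from light.
- Block for an hour in 5% donkey serum with 0.3% Triton. Incubate in rabbit anti-GFAP, around 1:1000, for one or two nights at 4°C, then in an Alexa 568 secondary at 1:500 for two hours at room temperature.
- Add thioflavin S if you want plaques and vascular amyloid, then collect confocal stacks.

Practice on a spare mouse and check a section before staining, because missed injections commonly cause faint vessels. Include age-matched wild-type littermates as your GFAP baseline.

Injected lectin shows only perfused vessels and may label even those incompletely, so check it against CD31 before quantifying. If you want every capillary, or the injections prove unreliable, stain with goat anti-CD31 or anti-podocalyxin instead. A cold-perfused fluorescent dextran-acrylamide cast can also fill vessels well while preserving GFAP staining. Fluorescent gelatin may make GFAP patchy and reduce its area, so compare it with conventionally fixed tissue before adopting it. Avoid applying lectin to the sections, where it also labels plaque-associated microglia.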